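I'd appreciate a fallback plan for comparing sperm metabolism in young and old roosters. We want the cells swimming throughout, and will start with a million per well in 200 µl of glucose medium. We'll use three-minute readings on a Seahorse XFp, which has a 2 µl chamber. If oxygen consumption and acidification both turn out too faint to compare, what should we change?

Start with how little of each well is being measured. When two signals come from the same tiny portion of a suspension, both can be weak just because that portion contains few cells. The rest of the population adds nothing while it is shut outside. Your suspension has 5,000 sperm per microlitre, so each reading would rest on 10,000 cells, and a real effect of age could disappear into background noise.

I would increase the load severalfold. With mouse sperm, roughly eight million per 200 µl gives stable values for both measurements, with no need to stick the cells down. That sounds overcrowded, but the oxygen dip during each reading is reversed before the next. I can't promise the same for roosters, so try two, four and eight million first, with two minutes of mixing and one of waiting. Inspect the raw oxygen trace, and lengthen the mixing or reduce the load if its peaks fail to return to baseline. Check that untreated rates stay level too. At the end, resuspend each well and count 10 µl, then express its rates per sperm in the 2 µl chamber.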